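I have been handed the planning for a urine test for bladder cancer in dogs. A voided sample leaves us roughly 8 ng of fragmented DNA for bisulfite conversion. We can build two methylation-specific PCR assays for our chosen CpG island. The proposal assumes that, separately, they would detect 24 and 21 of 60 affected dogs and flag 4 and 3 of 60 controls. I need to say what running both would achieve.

Most people would first write down 24, reasoning that methylation spans the island and the weaker assay finds the same dogs. But my reactions will hold few tumor molecules. Fragmentation separates the regions, and conversion makes the strands separate templates, so one assay can receive a target when the other gets none. Nesting cannot amplify an absent molecule.

I will start from independence instead. The number positive by either assay is U = a + b − ab/N, or 24 + 21 − 504/60 = 36.6.

Dogs that shed heavily will tend to be positive in both, so I discount the gain modestly. With M as the larger count and k = 0.7, M + k(U − M) gives about 33 dogs. That is nine extra, and 37 remains plausible.

Controls need the same arithmetic. Their U is 6.8, giving a forecast of about six false positives instead of four.

I will place short amplicons in different parts of the island, on opposite strands if practical, and run both on every sample. Either one amplifying makes the island positive. I will keep the stronger signal and enter it once in any panel score.

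My 0.7 is borrowed from limited human prostate data, and a particular pair could be largely redundant or effectively independent. I therefore need a pilot on real dog urine, since cell line DNA lacks its fragmentation. From the combined count C, I will estimate k = (C − M)/(U − M) and bootstrap dogs for an interval. Repeating one assay on a fresh aliquot will help show whether sampling explains the gain, since patchy methylation, strand effects or assay error could contribute.

The second assay stays if its extra cancers justify its extra false alarms. I will then recheck the panel threshold against our target specificity.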